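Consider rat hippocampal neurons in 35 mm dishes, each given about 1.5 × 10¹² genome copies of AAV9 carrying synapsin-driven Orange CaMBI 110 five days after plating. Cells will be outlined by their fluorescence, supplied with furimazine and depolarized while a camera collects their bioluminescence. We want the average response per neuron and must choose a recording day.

Expression accumulates with time, and excess sensor forms puncta. Punctate cells fluoresce, so they get outlined, but they barely luminesce and do not respond. If their fraction is f and diffuse cells respond by r, the mean is

(1 − f) × r + f × 0 = (1 − f)r.

Waiting for brightness raises f and shrinks this mean. Therefore, record on day 4 after transduction, since aggregation can be extensive by day 5. That timing is thinly supported, so count puncta daily from day 3. Exclude punctate cells before viewing responses, and report f.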